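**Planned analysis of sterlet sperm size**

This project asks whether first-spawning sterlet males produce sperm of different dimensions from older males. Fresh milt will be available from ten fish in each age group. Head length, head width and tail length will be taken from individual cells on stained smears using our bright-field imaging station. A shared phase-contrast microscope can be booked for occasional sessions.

Smear measurements describe a cell after fixation, drying and staining, including any distortion those steps cause. In the related Russian sturgeon, Diff-Quik swells even fixed heads, plain eosin also causes swelling, and brief exposures give inadequate contrast. Processing both age groups identically would not restore true sizes.

Our candidate stain is therefore Spermac, which in that species reveals head and tail at approximately their electron microscopy sizes. The schedule comprises 5 minutes in kit fixative, 15 minutes of air-drying at 37 °C, and 1 minute each in A, B and C, rinsing with tap water every time. Photographs will be taken at 1000× after drying.

Support for this schedule is narrow, and we cannot assume it transfers to sterlet. Before the main run, we will compare stained heads with unstained heads from the same milt under phase contrast, and confirm that tails are visible to their tips. If retiming merely swaps swelling for faintness, we will change stains. Once the preparation passes, we will measure about 30 cells per fish and compare groups using male means.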